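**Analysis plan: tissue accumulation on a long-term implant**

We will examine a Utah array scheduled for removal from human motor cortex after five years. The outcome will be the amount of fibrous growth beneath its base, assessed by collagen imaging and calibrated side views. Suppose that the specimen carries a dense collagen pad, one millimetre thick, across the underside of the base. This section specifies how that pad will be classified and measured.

A thin collagen covering on explanted tips can include native pia, and would call for matching its vessels to a pre-implant photograph before scoring. A dense pad a millimetre thick is far too substantial to be pia alone. Even if some original membrane were incorporated, its bulk would represent new tissue, so a vessel match would not change the classification. We will measure thickness at evenly spaced positions, record the fraction of the base covered, and score the pad as fibrous growth.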